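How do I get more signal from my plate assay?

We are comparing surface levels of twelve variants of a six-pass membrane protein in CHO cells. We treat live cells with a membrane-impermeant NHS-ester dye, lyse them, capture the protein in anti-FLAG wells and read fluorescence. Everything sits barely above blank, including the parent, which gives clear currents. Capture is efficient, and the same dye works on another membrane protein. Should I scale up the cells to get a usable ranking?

More cells may only give you a brighter measurement of the wrong thing. Your dye uses the same amine chemistry as sulfo-NHS biotin, so fluorescence is the product of how much protein is outside and how readily it reacts. A parent that conducts but hardly labels may lack accessible lysines. A variant that exposes one could then win your screen with no change in trafficking.

Start with a structure prediction of the very construct you transfect. Cross off outside lysines that are buried, lie near the lipid or form salt bridges. Keep the plate assay only if some remain, your variants leave them alone, and a known surface-localized version reads well above an ER-retained version. Predictions can be wrong, so that last test matters. Good labeling of another protein, even an ortholog, is no substitute.

If those conditions fail, switch to the confocal microscope:

1. Cotransfect each variant with a plasma membrane marker such as EGFP-CAAX. Run surface-targeted and ER-retained parents every time.
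2. Detect your protein with C-terminal mCherry. Anti-FLAG staining after permeabilization is also reasonable once you have validated it on those controls.
3. Take sections showing a crisp cell edge. Pick cells without knowing the variant, and keep acquisition and thresholding rules identical.
4. Compute a thresholded Manders coefficient per cell: M = (marker intensity summed where both channels exceed threshold) / (all above-threshold marker intensity).
5. Order variants by their means across independent transfections. Let the scatter in your controls determine sample size, and call anything within replicate variation a tie.
6. Isolate plasma membranes from the best candidates and blot them, normalizing to Na/K-ATPase. Even retained protein appears through organelle contamination, so compare against that control and probe an ER marker.

When imaging and fractionation agree, keep the variant regardless of its dye signal. Expect to separate good delivery from poor delivery, since fine ranking has not been validated. Overlap alone does not prove insertion, and you will still need to measure currents.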